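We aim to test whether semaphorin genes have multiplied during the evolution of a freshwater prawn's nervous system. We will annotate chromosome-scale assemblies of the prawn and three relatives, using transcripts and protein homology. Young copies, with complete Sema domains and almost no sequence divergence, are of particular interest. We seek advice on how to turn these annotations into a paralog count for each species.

Review: The copies you value most are those whose origin a gene annotation says least about. Annotation examines genes individually, so the spread of one long element appears as growth in each family represented on it.

A large endogenous DNA virus in whiteleg shrimp carries semaphorin genes. For your prawn this is only a suspicion, but a similar resident would inflate the count and suggest neural innovation where there was viral accumulation.

Complete domains and introns cannot distinguish host paralogs from one gene repeated with its virus. Base the count on the surrounding sequence instead. Align the young copies' flanks, and extend any shared region to its termini, over hundreds of kilobases if necessary. Seek viral polymerase and structural genes with profile searches, as protein identity may be under 30%. Estimate element copies as nonoverlapping matched length over consensus length, compare this with the gene count, and verify which genes lie inside. For all four species, report host, viral and unresolved copies separately.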